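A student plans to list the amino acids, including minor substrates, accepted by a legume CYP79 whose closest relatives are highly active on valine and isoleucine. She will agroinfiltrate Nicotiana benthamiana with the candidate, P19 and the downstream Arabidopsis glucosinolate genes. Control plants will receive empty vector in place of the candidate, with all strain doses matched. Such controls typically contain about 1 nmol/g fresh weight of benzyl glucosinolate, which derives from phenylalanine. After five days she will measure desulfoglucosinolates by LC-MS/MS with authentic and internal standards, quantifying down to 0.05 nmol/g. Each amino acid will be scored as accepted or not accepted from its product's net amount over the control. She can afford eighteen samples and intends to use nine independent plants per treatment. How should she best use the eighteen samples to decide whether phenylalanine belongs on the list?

The control's 1 nmol/g of benzyl glucosinolate is twenty times the quantification limit, so detecting the compound will be easy. The difficulty lies in subtracting it, which assumes that the background stays the same when the candidate is present.

Consider what the candidate probably does over five days. If it resembles its relatives, it will pour valine and isoleucine oximes into the same downstream enzymes and sulfur supply that turn the background phenylalanine oxime into benzyl glucosinolate. While there is spare capacity, these streams barely interfere. As capacity fills, more CYP79 activity can mean less benzyl product. Suppose competition halves its recovery, so that the background falls to 0.5 nmol/g, while the candidate contributes another 0.3. The student would calculate a net value of minus 0.2 and reject a real substrate.

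Matched strain doses take care of unequal inoculation, and internal standards correct for extraction losses and ion suppression, but neither corrects competition inside the leaf. Nine plants per treatment would only measure the biased difference more precisely. Feeding labelled phenylalanine would not separate the sources either, because both would use it.

We cannot be sure that the pathway will be crowded, but the risk is substantial, and even modest suppression could hide a minor activity. She therefore needs to know how much benzyl glucosinolate a leaf makes when it carries a similar valine and isoleucine load without any added activity on phenylalanine. A reference CYP79 specific for those two amino acids can supply that load.

She should use six plants for the candidate, three for empty vector, and nine for the reference enzyme at three strain doses chosen to bracket the candidate's likely output, keeping total inoculum constant. Plotting benzyl glucosinolate against the valine and isoleucine products then gives the background expected at the candidate's load. The reference must have been shown by a sensitive direct assay to lack phenylalanine activity, or she risks subtracting the very signal she seeks. Phenylalanine belongs on the list if the candidate plants lie clearly above that curve, even if they fall below empty vector. Otherwise, she should record it as not detected under these conditions.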